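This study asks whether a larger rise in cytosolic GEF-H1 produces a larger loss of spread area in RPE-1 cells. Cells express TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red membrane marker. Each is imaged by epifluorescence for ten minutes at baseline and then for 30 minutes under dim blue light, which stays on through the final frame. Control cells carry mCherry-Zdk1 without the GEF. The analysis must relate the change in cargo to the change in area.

The plain anchor is suitable, and a standard before-and-after comparison will be used. Its tendency to aggregate matters when an experiment relies on cargo returning to mitochondria in darkness. Here illumination continues to the last frame, so every conclusion depends only on release, which this anchor supports. No redesign, recovery screen or extra allowance of cells is needed.

We will calibrate the light against release and measure cytosolic mCherry as the minimum intensity in a region that avoids the nucleus and dense mitochondria. After background and bleach correction, each cell's relative increase will be (F_lit − F_base)/F_base, using the baseline mean and the illuminated plateau. Its fractional area change will come from the membrane outline at baseline and at the end of illumination.

We will regress area change on cargo increase, accounting for imaging day, and report the slope with its confidence interval. The control cells will show whether light and release alone affect area. Cells will be excluded only for ordinary reasons, such as lost focus, division or death, and those counts will be reported.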